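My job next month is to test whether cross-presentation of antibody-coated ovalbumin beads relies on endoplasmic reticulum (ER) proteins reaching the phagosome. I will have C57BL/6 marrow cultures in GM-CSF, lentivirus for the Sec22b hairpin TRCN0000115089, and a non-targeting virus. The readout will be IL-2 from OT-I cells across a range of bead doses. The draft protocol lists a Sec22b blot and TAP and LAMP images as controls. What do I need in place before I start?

I need to know what else this hairpin disturbs. In exactly these dendritic cells, it takes peripheral IRAP and syntaxin 6 staining down to almost nothing, so I should expect my storage endosome markers to go. The TAP and LAMP images would look fine regardless, and the blot only tells me that Sec22b fell.

That affects my conclusion, because IRAP deficiency on its own brings phagosome maturation forward and cuts cross-presentation while ER proteins keep arriving. Low IL-2 would fit either route.

I will seed extra coverslips from both transductions and pair the Sec22b antibody with each marker in turn. One unsaturated confocal setup per stain will cover both groups. Then I will plot every cell's marker signal against its leftover Sec22b, looking for marked loss at the depleted end.

Even a steep drop would not prove that IRAP explains my IL-2 result, since its contribution in knockdown cells is unsettled. My figure legend will say that the knockdown reduces cross-presentation, if it does, and I will credit ER delivery only with evidence from a separate experiment.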